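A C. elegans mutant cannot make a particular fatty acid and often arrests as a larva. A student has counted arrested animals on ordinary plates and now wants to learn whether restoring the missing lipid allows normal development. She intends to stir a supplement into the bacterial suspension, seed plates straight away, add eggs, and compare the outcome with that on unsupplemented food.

**Which reagent should she buy, and why?**

She should buy the high-purity methyl ester. The free fatty acid seems the natural choice, but with this feeding method it can leave the phenotype unchanged even when the ester would rescue. She could then wrongly dismiss the lipid. Better membrane permeability is the presumed explanation, though it is unproven. A sodium salt may share the problem, since salt and acid become the same species in buffer.

**How should she set up the plates?**

1. Dissolve the ester in ethanol. A 100 mM stock is reasonable, stored frozen under inert gas.
2. Start at 50 µM over the whole agar volume, and titrate for the lipid and phenotype.
3. Calculate stock volume as target concentration × agar volume ÷ stock concentration. For 10 mL of agar, this is 5 µL. Basing it on a 200 µL lawn would give fiftyfold too little.
4. Mix the stock into the bacteria immediately before seeding, and give control plates an equal volume of ethanol.
5. Hold cholesterol at 13 µM, since an excess can itself relieve some dauer phenotypes.
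6. Include a known rescuing treatment if one exists. For daf-7;fat-3, use 90 nM Δ7-dafachronic acid.
7. Add 80–100 eggs or L1 larvae and score at a fixed time, which for that strain is 72 hours at 20°C.

**What can she conclude afterward?**

Rescue, which may be partial, implicates the fatty acid or something made from it. A negative result becomes credible only after she confirms delivery by measuring the lipid or its products in washed worms. Direct evidence favoring esters covers few conditions, so she should run the free acid alongside if she needs to know whether form matters for her mutant. None of this counts against the separate practice of growing bacteria on agar cast with fatty acid salts and detergent.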